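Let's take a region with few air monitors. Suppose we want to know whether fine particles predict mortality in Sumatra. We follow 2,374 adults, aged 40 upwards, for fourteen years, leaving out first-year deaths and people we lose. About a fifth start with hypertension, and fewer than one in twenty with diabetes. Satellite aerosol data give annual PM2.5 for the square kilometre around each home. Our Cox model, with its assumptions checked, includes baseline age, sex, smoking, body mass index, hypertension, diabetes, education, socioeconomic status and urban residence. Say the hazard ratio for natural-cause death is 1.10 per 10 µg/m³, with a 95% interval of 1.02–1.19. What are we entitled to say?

We start with the size of the estimate. Among people alike in the listed characteristics, a 10 µg/m³ higher exposure goes with a 10% higher death rate at any given time. The interval excludes no association, although it leaves room for an excess as small as 2% or as large as 19%.

We might hesitate over having adjusted for hypertension and diabetes. Particles may contribute to both, so could we have removed part of the very association we wanted to measure? For that to matter much, a large share of the excess deaths would have to arise through cases that pollution had already caused by enrolment. Diabetes is too uncommon here to carry much of it. For hypertension, we can try a rough calculation. If an extra 10 µg/m³ raised its prevalence from 20% to 22%, and having it doubled mortality, the overall rate would rise by a factor of 1.22/1.20, or under 2%. Restoring that would move our hazard ratio from 1.10 to about 1.12, well inside the interval. We also adjusted only for baseline disease, so anything acting through cases that develop over the next fourteen years stays in the estimate. The likely effect is a slight understatement of an association we have detected anyway, and our reading is unchanged.

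Our wording should match the design, which is observational and estimates outdoor concentrations around each home. We are entitled to say that, among these Sumatran adults aged 40 and over who survived the first year and remained in follow-up, higher long-term residential PM2.5 predicts higher natural-cause mortality, with about a 10% greater hazard per 10 µg/m³ (95% interval 2–19%) after adjustment for the measured risk factors.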